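Alkaline extraction releases bacterial DNA for diagnosis. Because alkali separates the strands, it seems useless for sequencing methods that need them paired. Yet some cleaned extracts sequence well. Enough DNA survives or re-forms, by an unknown route.

Similarly, detergent gels ought to strip DNA from the lightly fixed protein p53, since the fixative barely reacts with paired DNA. Short pieces nevertheless stay on, whether bonded or trapped.

Both treatments leave more signal than their reputations suggest.

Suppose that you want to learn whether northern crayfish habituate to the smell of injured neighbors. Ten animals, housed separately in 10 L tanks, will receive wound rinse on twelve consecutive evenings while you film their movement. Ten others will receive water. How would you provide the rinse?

Again, a convenient treatment could be dismissed untested, though only the pattern is shared.

| Treatment | Presumed loss | What can remain |
|---|---|---|
| Alkali | Paired strands | Readable DNA |
| Detergent | Bound DNA | DNA on protein |
| Freezing | Alarm cue | Active rinse |

Rejecting the freezer would cost twelve donors, and weak ones late in the series could mimic habituation.

Rinse can stay active for about a month at −20°C, even diluted a hundredfold. Pool 100 mL from each of three donors, filter, and freeze daily portions immediately. Dilute tenfold after thawing and deliver 20 mL within 3.5 hours. Results vary between labs, and fading would also mimic habituation, so test the stock against water on previously unexposed animals at the start, middle and end.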